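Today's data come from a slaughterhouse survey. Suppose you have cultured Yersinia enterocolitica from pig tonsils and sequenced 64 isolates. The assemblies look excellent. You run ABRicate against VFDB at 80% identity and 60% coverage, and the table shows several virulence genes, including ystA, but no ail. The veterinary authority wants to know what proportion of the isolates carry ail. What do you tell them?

Answer "none" and you may have misclassified every carrier. These settings can miss ail throughout this species while finding other virulence genes, and even ail in Y. pseudotuberculosis. The likely cause, though unproven, is a database reference from another species that differs too much to pass. So put a known Y. enterocolitica carrier, say a biotype 4 genome, through the identical command. If it comes back negative, your zeros tell you nothing. Then annotate your assemblies with Bakta and align the candidates to Y. enterocolitica ail. Until that is done, your answer is "undetermined."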